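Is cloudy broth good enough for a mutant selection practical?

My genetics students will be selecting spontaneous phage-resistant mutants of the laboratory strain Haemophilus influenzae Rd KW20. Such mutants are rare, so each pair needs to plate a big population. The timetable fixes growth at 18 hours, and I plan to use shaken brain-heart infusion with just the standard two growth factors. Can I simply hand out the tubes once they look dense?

A tube can look dense while many of its cells are dead, and only a living mutant makes a colony. Your best improvement comes before inoculation. On your schedule, this strain gives about four times more viable cells when the medium begins at pH 9.0 than when it begins at 7.5, so standard broth leaves your students a much smaller population to select from.

One easy preparation is to let the autoclaved broth cool, add 1 M NaOH until the meter reads 9.0, and filter-sterilize. Put in the hemin (10 µg/ml) and NAD (2 µg/ml) only when you are ready to inoculate, since NAD deteriorates at high pH. You can then seed 5 ml portions 1:25 from a log-phase culture and shake them at 37 °C and 250 rpm.

Have each pair plate dilutions without phage too, so that they can divide their mutant count by the live cells actually plated. Rehearse the selection once, and as long as it works normally, give the class cultures started at pH 9.0.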